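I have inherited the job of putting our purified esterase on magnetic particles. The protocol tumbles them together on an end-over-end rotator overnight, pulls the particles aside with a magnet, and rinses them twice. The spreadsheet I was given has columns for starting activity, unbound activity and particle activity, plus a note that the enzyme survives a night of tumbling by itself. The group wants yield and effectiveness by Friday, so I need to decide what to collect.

I should add protein columns and calculate both results from them. The note only tells me that tumbling alone is safe. With particles present, enzyme could lose activity while staying dissolved, and the spreadsheet would record it as attached.

I need total milligrams and units going in, then the same for the unbound liquid plus both rinses. My protein blank will be buffer tumbled with particles. I will look for precipitate too, since it would masquerade as binding.

If B is milligrams in minus milligrams recovered, my yield is B divided by milligrams in. My effectiveness is particle units divided by (B × initial U/mg), with all activities assayed alike. The old activity yield gets relabeled as apparent.

If little binds, the old sheet might give twice the real yield and half the real effectiveness. The evidence for that size is thin and concerns other carriers, so I will see whether our unbound U/mg falls beyond replicate error. If so, I will try slower rotation, but compare units per gram of particles before adopting it.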